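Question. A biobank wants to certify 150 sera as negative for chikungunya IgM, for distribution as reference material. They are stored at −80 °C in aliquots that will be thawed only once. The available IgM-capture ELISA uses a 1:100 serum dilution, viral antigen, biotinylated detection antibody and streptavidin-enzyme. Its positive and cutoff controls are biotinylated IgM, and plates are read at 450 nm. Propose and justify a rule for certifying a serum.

Model answer. Loss of IgM through repeated freezing and thawing is the obvious concern, but these aliquots are kept deep-frozen and thawed once.

More important is that the standard already carries the label that a sample must acquire through several reactions. Such a standard shows that the label can be detected. It cannot report on the reactions that attach the label, because it has no need of them.

Here the label is biotin. A positive serum acquires it only by binding antigen and then detection antibody, whereas the kit controls bind the plate and streptavidin directly. Should either intervening reagent fail, the controls would pass while positive sera read negative. The biobank would then distribute IgM-positive material as certified negative. Since it expects mostly negatives, nothing in the results would look odd.

The rule must therefore be that a negative counts only when an independently confirmed chikungunya IgM serum reads positive in the same run. That serum should be weak but dependable, so that partial failure shows, and should be accompanied by a known negative. Each lot should first be screened with 8 to 10 known sera covering negative, weak and strong results, ideally beside a working lot. If the independent positive fails, the run is rejected whatever the kit controls show, and its sera remain uncertified until they are retested in a run that passes.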